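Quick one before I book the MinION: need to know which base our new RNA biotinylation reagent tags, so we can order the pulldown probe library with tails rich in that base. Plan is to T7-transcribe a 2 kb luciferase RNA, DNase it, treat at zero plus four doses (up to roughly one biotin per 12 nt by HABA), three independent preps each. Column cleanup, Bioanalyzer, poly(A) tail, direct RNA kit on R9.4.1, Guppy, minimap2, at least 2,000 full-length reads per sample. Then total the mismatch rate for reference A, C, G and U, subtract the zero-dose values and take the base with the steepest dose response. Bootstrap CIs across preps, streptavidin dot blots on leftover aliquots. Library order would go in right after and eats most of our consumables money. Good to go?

What matters here is whether a biotin produces errors specifically at the base carrying it. An R9.4.1 pore senses about five nucleotides at once, and a bulky tag can also disturb the motor, so miscalls spread to neighbouring positions.

We can put rough numbers on that. At one biotin per 12 nucleotides, about a third of the target bases are tagged, assuming even composition. Any position has about a 30% chance of a tag on one of its four nearest neighbours. For the target base, including its own tag raises that to about 53%. The true base is therefore disturbed less than twice as often as the others, and a wider footprint narrows the gap. Lower doses only bring the ratio to about two. Meanwhile, the tendency to be miscalled when the current shifts could easily differ twofold or more among bases, and some tags will produce deletions that mismatch totals omit. The steepest slope could simply belong to the base Guppy miscalls most readily.

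Read depth is ample, since 2,000 reads give roughly a million observations per base type. However, the top dose puts about 170 biotins on each molecule, so reads that finish and align may favour lightly tagged RNA. Subtracting the untreated sample removes baseline errors but leaves those caused by neighbouring tags. All three preps would share this bias, giving us tight intervals around a possibly wrong answer. HABA and the dot blots confirm that biotin is attached without identifying the base.

I would not order from this readout, and I am fairly confident that the risk of choosing the wrong base is substantial. The one change is to replace the sequencing with a direct chemical assignment: digest treated and untreated RNA to nucleosides and run LC-MS, looking for the adduct whose mass and fragments identify its parent base. That should cost little beside the library, and we can order once it gives a clear answer.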